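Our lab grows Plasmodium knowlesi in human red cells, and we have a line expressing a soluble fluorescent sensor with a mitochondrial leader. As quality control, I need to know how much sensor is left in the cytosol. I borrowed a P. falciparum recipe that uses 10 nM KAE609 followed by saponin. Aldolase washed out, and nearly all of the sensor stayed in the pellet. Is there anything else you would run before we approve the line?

I would repeat the extraction with a hundred times more drug. Aldolase can leave under conditions that keep other cytosolic proteins inside, so mistargeted sensor could be sitting in your pellet and passing as mitochondrial. In P. falciparum, even 100 nM can fall short, whereas 1 µM can complete release and spare mitochondrial signal. That evidence is narrow, and you must validate it in your species.

Use synchronized trophozoites in normal-sodium medium, choosing them by smear because the P. knowlesi cycle is shorter. Confirm that your saponin releases aldolase only after drug treatment, and revisit stage and lot first if release fails.

Give both your line and a leaderless sensor control 0, 100 nM and 1 µM KAE609 for 2 h. Bring each directly to 0.05% saponin, wash twice in PBS and blot equal parasite equivalents dissolved in 2% SDS. Normalize the sensor to a membrane protein, then divide by the vehicle value.

Approve the line if, at 1 µM, the leaderless sensor disappears while yours stays alongside a soluble matrix marker and overlaps the mitochondrion by microscopy. If retention is still dropping, find its plateau before quoting a targeting efficiency.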